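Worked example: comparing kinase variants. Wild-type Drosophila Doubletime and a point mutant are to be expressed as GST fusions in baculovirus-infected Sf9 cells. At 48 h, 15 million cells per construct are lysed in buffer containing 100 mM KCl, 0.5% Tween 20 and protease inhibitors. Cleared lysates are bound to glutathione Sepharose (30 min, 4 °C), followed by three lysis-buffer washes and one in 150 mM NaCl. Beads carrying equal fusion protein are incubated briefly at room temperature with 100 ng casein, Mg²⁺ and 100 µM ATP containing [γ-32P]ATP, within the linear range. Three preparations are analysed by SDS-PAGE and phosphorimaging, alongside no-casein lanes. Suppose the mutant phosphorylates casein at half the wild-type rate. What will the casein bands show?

Doubletime is a casein kinase 1 family enzyme, which transfers the labelled terminal phosphate of ATP to serines and threonines in casein. SDS-PAGE separates the casein from free ATP and from the much larger GST fusion, and the phosphorimager gives a signal proportional to the radioactivity in each band. With equal enzyme, the same ATP mixture and equal times within the linear range, casein band intensity is proportional to the phosphorylation rate.

Casein is also a substrate for insect cell kinases, so it is reasonable to ask whether a single affinity step removes enough of them. To distort this comparison, they would have to supply a substantial share of the activity on the beads. Here an overexpressed, active casein kinase has been concentrated on the resin and washed four times, three of them with detergent, so host kinases should be traces beside it. Both constructs also come from the same number of cells treated identically, making any background similar. As a rough illustration, a background as large as 10% of wild-type activity would move the ratio only from 0.50 to 0.60/1.10, or about 0.55. That would leave the twofold difference plainly visible.

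**The mutant's casein band will therefore have about half the radioactive signal of the wild-type band.** Both will run at the same position, roughly 25–35 kDa, possibly as a close cluster because casein contains several forms. The no-casein lanes should be essentially blank there, while any autophosphorylated fusion protein will appear much higher, at roughly 75 kDa, with or without casein. Subtracting the matching no-casein signal and dividing mutant by wild type should give a ratio near 0.5 across the three preparations.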